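A response near its upper limit says little about the strength of whatever drives it.

Mice immunised with a protein densely coated in a small chemical group make responding B cells that overwhelmingly recognise that group. Deleting a gene that restrains such dominance appears to do nothing, since dominance can scarcely rise. A sparser coating exposes the effect.

Similarly, a concentrated reagent can modify an ion channel's pore at nearly the maximum rate, probably because the site is only slowly uncovered. A tenfold drop in active reagent may then merely halve the rate. In both cases, generous conditions compress a real difference.

**Worked case**

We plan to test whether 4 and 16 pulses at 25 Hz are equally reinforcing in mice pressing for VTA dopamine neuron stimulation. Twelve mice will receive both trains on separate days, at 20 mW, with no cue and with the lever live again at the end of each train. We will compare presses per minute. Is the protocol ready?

Constant access to reward is the generous condition here, like the dense coating or the concentrated reagent. The limit is probably the animal's pressing speed. Both trains may approach it and be wrongly declared equivalent.

Unlike dilution in those examples, shortening the train may not be enough, since with immediate re-arming even 4 pulses can sustain near-maximal rates. Change the schedule instead. With a 1 s lockout after train offset, 16 pulses can maintain pressing while 4 fall to floor levels.

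Laboratories disagree about waits: 3 s suppresses every train in one mouse setup, but rats can work through 20 s intervals. Moderate ratios of 5–10 presses also merit a trial, though they risk collapsing responding and their support comes from frequency comparisons in rats. Before committing the cohort, pilot those ratios alongside lockouts of 0, 1, 3 and 10 s, finishing at 0 s to check for fatigue.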